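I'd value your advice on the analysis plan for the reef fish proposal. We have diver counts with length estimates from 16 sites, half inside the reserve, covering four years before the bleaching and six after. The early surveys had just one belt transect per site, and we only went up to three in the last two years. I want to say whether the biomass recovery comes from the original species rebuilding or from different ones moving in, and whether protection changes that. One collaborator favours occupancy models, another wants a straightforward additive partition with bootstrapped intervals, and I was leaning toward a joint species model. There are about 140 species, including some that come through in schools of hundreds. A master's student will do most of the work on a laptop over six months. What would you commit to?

I'd commit to the additive partition with bootstrapped intervals. It answers your question in units of biomass, and a student can finish it in six months. Occupancy models address presence rather than biomass and lack replicate transects for most of your years. A joint model of 140 species at 16 sites would be hard to fit and check, and you would still have to partition its output.

I'd write these choices into the proposal:

- Equalise effort. Three transects find more species, which would look like colonisation just when you expect recovery. Use one per site per year, the original line if it is fixed, or otherwise average the partition over single-transect draws.
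- Define original species as those recorded at a site in any of the four years before bleaching. Split the biomass change from the post-bleaching low to the final two years into original species and newcomers. Repeat with a reef-wide original list to separate local spread from new arrivals.
- Measure false turnover. Compare same-day transects in the last two years, and split the pre-bleaching years in half, to see how much apparent newcomer biomass arises without bleaching. Treat these as rough benchmarks. Randomly halving each transect's fish can supply a same-day baseline for the single-transect years, if you also compare years using those halves. Schools would land in both halves and probably understate the noise, so check it against your replicate transects before relying on it.
- Test protection as the reserve minus outside difference in each component, in biomass per unit area. Bootstrap whole sites within each group about 2,000 times, and show the site values. With eight a side, only large differences will be clear, and a single reserve limits how far you can credit protection itself.
- Keep schools in the main analysis, but repeat it without transient schooling species, since one encounter can outweigh everything else at a site.

Allow two months for cleaning names and length to weight conversions, two for analysis and two for writing. Have the student run the partition on the pre-bleaching years first, to learn what size of effect is detectable. If sites prove too noisy, pool them within reserve and fished areas. I'd add a joint model only as a follow-up on the commonest 20 to 30 species.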